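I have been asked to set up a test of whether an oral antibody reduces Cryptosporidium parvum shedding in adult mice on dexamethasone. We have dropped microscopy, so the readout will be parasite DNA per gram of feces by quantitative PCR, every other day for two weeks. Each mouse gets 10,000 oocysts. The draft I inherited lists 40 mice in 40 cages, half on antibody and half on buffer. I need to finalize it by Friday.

The 40 cages worry me most. Kept alone, these mice tend to develop weaker infections: perhaps only a little over half shed detectably, against nearly all in fours, and output can be several to tens of times lower. PCR may detect lighter shedding, but it cannot give the antibody more infection to reduce.

I will use ten cages of four from one shipment and randomize five cages to each arm. Ear marks and ten minutes in a clean beaker will give me pellets from each animal.

Cagemates are correlated, so I must multiply the sample size for independent mice by 1 + 3ρ, where ρ is the within-cage correlation. At ρ = 0.2, my 20 mice per arm are worth 12.5. I will try other values and add cages if needed.

For analysis, I will average each mouse over time, keep the negatives, and compare cage means of log(mean + 1).

The housing evidence is thin and the cause unknown, so I will first pilot grouped controls to get shedding levels and variance on our assay.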